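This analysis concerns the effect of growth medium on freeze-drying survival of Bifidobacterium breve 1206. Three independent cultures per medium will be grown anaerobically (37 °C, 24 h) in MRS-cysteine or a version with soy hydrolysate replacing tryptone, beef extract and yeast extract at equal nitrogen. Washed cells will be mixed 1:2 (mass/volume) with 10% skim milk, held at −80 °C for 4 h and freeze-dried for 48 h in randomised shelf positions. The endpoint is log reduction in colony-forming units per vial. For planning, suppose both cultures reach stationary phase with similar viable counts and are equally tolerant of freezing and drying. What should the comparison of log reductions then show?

I start with what the endpoint measures: the log count per vial before freezing minus the log count after drying and rehydration. Each culture is compared with its own starting value, so modest differences in yield or pellet water content cancel. With both cultures in stationary phase and equally tolerant, a difference would have to come from their treatment or counting.

Could the skim milk create one? It strongly affects survival, but both cultures get the same milk at the same ratio. It would have to protect one set of cells better than the other, and I see little to cause that. Washing removes most of the spent medium, including acid and peptides, and the remaining traces are tiny beside 10% milk solids. Similar viable counts also suggest similar amounts of protectant per cell. If the medium changed how well cells survive in milk, that would be a real tolerance difference under these conditions, which the planning assumption excludes.

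I also wonder about clumping, since bifidobacteria can aggregate and a clump gives only one colony. To produce a false gap of 0.3 log, processing would have to change the number of cells per colony-forming unit about twice as much in one culture as in the other. Nothing given suggests that, and consistent mixing with a quick look under the microscope would cover it. Randomised shelf positions already deal with uneven drying.

I therefore expect essentially the same log reduction for both media, with a difference centred on zero and ordinary scatter of roughly a few tenths of a log at most. Both may lose appreciable viability, but they should lose the same fraction. I would take the starting count from the cell and milk mixture, rehydrate all vials identically, and read the result as showing no detectable effect of the soy medium on freeze-drying survival.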